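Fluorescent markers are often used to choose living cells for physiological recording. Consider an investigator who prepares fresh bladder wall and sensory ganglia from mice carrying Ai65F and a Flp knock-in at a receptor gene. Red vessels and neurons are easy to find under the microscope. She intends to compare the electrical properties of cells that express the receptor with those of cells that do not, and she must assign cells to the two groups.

The usual first move is to call red cells positive and their dark neighbors negative. Both assignments can fail.

Ai65F can generate tdTomato independently of Flp in vessels of the bladder, trachea and digestive tract. Red vessels there should be presumed background before present or past expression is considered. The investigator should first prepare the same tissues from driver-free Ai65F mice, with equal reporter dosage and illumination. Any cell type that fluoresces in these controls cannot be grouped by color and needs an independent receptor assay. Because evidence for this background is limited, clean matched controls would be grounds to investigate the vessels further.

She should then apply a selective agonist to red and dark cells in each tissue. Red responders divided by all red cells measures how trustworthy the label is. Red responders divided by all responders measures how complete it is. A single cross may mark most responders in one ganglion and few in another, leaving receptor-bearing cells in the supposedly negative group.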